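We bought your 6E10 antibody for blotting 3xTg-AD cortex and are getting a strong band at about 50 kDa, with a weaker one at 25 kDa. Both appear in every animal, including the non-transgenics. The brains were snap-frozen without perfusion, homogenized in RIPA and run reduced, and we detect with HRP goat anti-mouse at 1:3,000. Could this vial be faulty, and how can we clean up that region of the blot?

The vial is very unlikely to be faulty. Those sizes match the heavy and light chains of endogenous mouse IgG, which is plentiful in unperfused brain and recognized by your anti-mouse secondary. To confirm, run a secondary-only blot, where both bands should persist.

The cleanest fix is biotinylated 6E10 with streptavidin-HRP (check streptavidin alone, since brain has biotinylated proteins near 75 and 130 kDa), or directly HRP-conjugated 6E10. To keep your current vial, use a secondary that recognizes only native IgG, such as TrueBlot, and reduce and boil samples thoroughly. A light-chain-specific secondary clears only the 50 kDa band.

You can also preclear lysates with protein G beads for an hour at 4°C, and perfuse future animals with cold PBS. Transgenic-specific APP near 100 kDa will confirm the antibody works.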